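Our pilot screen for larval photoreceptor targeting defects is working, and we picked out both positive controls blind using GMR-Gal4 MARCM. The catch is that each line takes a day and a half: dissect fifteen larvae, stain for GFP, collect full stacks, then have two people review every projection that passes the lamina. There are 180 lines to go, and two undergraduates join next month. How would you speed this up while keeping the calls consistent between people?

I'd switch to two passes. First, dissect six to eight larvae per line, fix for 20 minutes and score native GFP, taking quick stacks only where needed. Reserve staining, fifteen larvae and double review for hits and uncertain lines. Check that this still catches both positive controls blind. If native GFP is too faint, batch stain in mesh baskets.

For consistency, make a one-page picture guide covering normal, abnormal and unscorable, with a hit threshold based on wild type. Include the normal projections beyond the lamina, which need no review: R7/R8 axons with normal paths and terminals, and Bolwig's nerve, the thick bundle with no soma in the disc. Expect that nerve to be green despite Gal80, so show it in an unshocked larva of your MARCM genotype and exclude it from counts.

Have the students reach about 90% agreement with you on thirty coded stacks, then double-score a random tenth. Stagger crosses and hide controls in every batch.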